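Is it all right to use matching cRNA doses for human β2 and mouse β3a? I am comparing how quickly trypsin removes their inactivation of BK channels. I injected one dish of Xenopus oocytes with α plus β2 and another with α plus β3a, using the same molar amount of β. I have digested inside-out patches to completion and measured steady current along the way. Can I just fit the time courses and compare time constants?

Yes, you can. Matching doses become misleading when these two subunits compete inside the same oocyte. There, β2 dominates an equimolar mix, so you need excess β3a and a fitted factor relating injected to effective ratios. Each of your oocytes received only one kind of β subunit, so that competition cannot occur and there is no ratio to correct.

For each patch, divide steady current by its value after complete digestion. Plot that fraction against cumulative time in trypsin, leaving out the recording intervals, and fit f = [1 − exp(−t/τ)]^n. An exponent near four supports a full set of four inactivation domains per channel. If it is clearly lower, check whether more of that β cRNA raises it before interpreting the fit.

Then compare τ between the groups, reporting the variation across patches and oocytes. Make sure the enzyme concentration and digestion solution were the same for both. Expect β2 to take roughly seven times as long as mouse β3a. Your injections can stay as they are.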